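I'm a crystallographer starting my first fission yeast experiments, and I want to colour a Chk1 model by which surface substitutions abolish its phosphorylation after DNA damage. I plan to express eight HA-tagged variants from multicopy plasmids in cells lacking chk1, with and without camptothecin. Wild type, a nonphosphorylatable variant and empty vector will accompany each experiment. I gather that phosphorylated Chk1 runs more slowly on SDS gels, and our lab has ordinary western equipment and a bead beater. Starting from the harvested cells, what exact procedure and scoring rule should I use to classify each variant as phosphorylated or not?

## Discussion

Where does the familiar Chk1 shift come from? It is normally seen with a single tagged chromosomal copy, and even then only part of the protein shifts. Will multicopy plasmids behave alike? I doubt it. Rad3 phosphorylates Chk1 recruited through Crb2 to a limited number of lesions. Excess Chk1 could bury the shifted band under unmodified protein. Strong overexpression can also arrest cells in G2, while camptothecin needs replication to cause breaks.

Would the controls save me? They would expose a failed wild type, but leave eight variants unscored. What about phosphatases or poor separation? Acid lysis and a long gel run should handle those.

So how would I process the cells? That depends on what a blank must prove. I have been assuming that if wild type shifts visibly, any phosphorylated variant will too. But that control only shows that wild-type levels are detectable. A weakened variant could lose its visible band and be wrongly coloured as abolished.

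Does that really happen? Here I rely on limited experimental evidence, since logic only raises the possibility. A multicopy variant with no shift in crude extract can show induced phosphorylation after immunoprecipitation and blotting for phosphoserine 345. Every apparent negative needs that test, beside the controls.

I would harvest enough cells for 10 mg of protein per sample. Bead beat them cold in 10 mM sodium phosphate pH 7, 150 mM NaCl, 1% NP-40, 10 mM EDTA, 50 mM NaF and 2 mM DTT, with orthovanadate and protease inhibitors. Rotate the cleared extract with mouse anti-HA for an hour at 4°C, then with protein A beads for another. Wash three times, boil in sample buffer and split between two 8% gels. Probe one blot for fission yeast phospho-S345 and the other with rabbit anti-HA.

What gets coloured? Any reproducible camptothecin-induced phospho-specific band counts as phosphorylated. Mark S345 phosphorylation as undetectable only when that band is absent, recovery matches wild type, wild type responds and the negative controls are blank. Leave poorly recovered variants grey.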